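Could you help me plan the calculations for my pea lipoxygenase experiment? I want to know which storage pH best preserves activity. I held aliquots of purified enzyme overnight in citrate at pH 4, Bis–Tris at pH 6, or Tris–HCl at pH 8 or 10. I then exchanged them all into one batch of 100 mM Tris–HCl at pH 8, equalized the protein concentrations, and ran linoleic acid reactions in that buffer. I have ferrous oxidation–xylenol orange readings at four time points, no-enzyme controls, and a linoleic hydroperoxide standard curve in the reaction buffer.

Your existing curve will serve for every sample. Separate curves become necessary when samples enter the color reagent in different buffers or at different pH values, because those differences can change the signal per unit of hydroperoxide despite the reagent's strong acid. Different products also respond differently. Your aliquots, however, were all exchanged into the same pH 8 buffer and given the same substrate. The storage buffers never reached the reagent, and your standards match your reactions.

1. Fit a straight line to the linear region of your standards, and check that the sample readings fall within it.
2. At each time point, subtract the no-enzyme absorbance from the sample absorbance and divide by that single slope.
3. Plot concentration against time, and take the initial rate from the early, straight portion.
4. Divide each rate by the protein concentration, and compare the storage treatments.

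You calibrated with the actual product, so no conversion factor is needed. The treatment with the highest specific activity preserved the enzyme best over this period.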